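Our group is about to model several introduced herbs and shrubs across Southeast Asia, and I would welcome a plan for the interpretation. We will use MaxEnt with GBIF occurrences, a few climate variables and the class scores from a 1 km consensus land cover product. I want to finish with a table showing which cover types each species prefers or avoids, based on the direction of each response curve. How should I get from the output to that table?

Map each pixel's maximum class score, with open water excluded, and put it beside each species' suitability map before filling in the table. Look for suitable sites where no class scores high. This is judged by eye and has no fixed cutoff.

Curve direction is not enough, because a low consensus score can reflect disagreement among source maps as well as scarce cover. In models like yours, suitability mostly declines as influential forest, herbaceous and cultivated scores increase, although shrub responses to mixed forest are an exception. The support is inspection of plots and maps and not a statistical test. Your table could nevertheless end up saying that the weeds avoid nearly everything.

Alongside the maps, review the marginal curves, beginning with classes above 5% permutation importance, and record whether contrasting classes all fall. Do not delete land cover merely because the maps overlap. They share inputs, and the weeds may really occupy disturbed mosaics.

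For every species whose suitable sites concentrate at low maxima, enter "high suitability where cover is uncertain or mixed" in place of preferred and avoided types.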